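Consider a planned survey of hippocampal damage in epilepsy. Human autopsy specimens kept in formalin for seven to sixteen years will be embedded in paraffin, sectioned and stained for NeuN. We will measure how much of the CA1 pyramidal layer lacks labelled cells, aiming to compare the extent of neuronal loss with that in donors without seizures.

A labelled cell requires both a neuron and detectable NeuN. A gap can therefore mean that either is missing.

In prefrontal cryosections, detectability depends on the antibody: Abcam ab177487 succeeds after one year's fixation and fails from five, while ab104224 at 1:5,000 succeeds after twenty. Paraffin hippocampus may behave differently, and laboratories' results disagree, so test both on your longest-fixed seizure-free specimen and a briefly fixed one.

Nissl also weakens, so its absence cannot prove loss. Begin with ab104224, adopt it if both specimens show plentiful neurons, and compare equally fixed groups.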